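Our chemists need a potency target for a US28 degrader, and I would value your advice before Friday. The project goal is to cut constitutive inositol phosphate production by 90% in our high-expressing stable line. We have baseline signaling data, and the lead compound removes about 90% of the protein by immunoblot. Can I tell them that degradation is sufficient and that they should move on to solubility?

Keep working on degradation, because your lead may leave about half the signaling. US28 can act as though most of its protein is spare, even with no agonist present. Reaching your goal could require more than 99% removal, and a blank blot would not guarantee success.

These are rough expectations from sparse evidence. Measure protein and inositol phosphates across a degrader dilution series, using receptor-negative cells for background. Plot (treated − background)/(untreated − background) against protein remaining, and set the chemistry target where it reaches 0.1. If that lies below blot detection, rank compounds by signaling.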